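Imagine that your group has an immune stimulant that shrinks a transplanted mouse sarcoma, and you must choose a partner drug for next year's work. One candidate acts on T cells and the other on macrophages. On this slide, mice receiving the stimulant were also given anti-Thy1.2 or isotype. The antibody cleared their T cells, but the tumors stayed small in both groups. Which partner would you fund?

Most of you would pick the macrophage drug, since the T cells seem to be doing nothing. But ask what else that antibody could bind. Thy1 occurs on fibroblasts and on some tumors, and a tumor's lineage never guarantees that it lacks a marker. If the antibody suppresses this sarcoma, you may have removed one brake and applied another. Your isotype binds neither cell, so it cannot separate those effects.

Spend a little on staining before you spend the budget. Put the depleting clone on live, Fc-blocked challenge cells, with an isotype control and splenocytes alongside. Do the same for sarcoma from untreated mice, gating out host cells. Then ask whether the antibody slows growth without the stimulant. If it does so even in mice lacking T cells, direct action becomes likelier.

Suppose the sarcoma stains. Knock out its Thy1, verify that growth and the response to the stimulant survive while the direct antibody effect disappears, and deplete again. Then choose your partner drug. Today's slide leaves the T cell question open.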